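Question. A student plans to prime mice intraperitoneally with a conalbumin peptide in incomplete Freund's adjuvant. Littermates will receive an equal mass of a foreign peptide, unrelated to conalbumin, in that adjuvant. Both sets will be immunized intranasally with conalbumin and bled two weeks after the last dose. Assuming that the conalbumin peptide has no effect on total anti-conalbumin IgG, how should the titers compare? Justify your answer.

Model answer. The assumption covers only one of two administered substances. Predicting a tie requires that the other be inactive too, because a measured difference contains the effects of both, whichever is labeled the control.

The titers will therefore be similar if the foreign peptide is inert, but it need not be. An unrelated peptide can diminish the subsequent antibody response by about half a log, or threefold, even when priming alone elicits no detectable T cells or antibodies. Diversion of the immune response is one unproven explanation. The conalbumin-peptide mice could thus finish well ahead, and the student would wrongly infer successful priming. Evidence is too sparse to say how likely this is.

A firm prediction requires a third, concurrent group, primed with adjuvant alone and immunized identically. It distinguishes a raised test response from a lowered control response. Under the stated assumption, the conalbumin-peptide group should match it, while a suppressive control should fall below both. The student should compare log10 titers with Tukey intervals and accept enhancement only if the test group surpasses both others.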